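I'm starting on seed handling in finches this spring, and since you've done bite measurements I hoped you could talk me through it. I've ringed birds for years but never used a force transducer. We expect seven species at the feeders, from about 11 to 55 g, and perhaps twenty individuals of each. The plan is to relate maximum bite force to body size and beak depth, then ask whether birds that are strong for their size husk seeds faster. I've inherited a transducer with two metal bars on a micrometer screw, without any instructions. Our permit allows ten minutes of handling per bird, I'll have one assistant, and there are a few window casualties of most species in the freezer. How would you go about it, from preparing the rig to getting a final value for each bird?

I'd start with every species biting at the same gape angle and relative position along the beak. One fixed bar spacing opens small beaks wider, which changes their force and would distort your size relationship.

Start with the thawed casualties. Choose a bite point where seeds are cracked, measure its distance from the jaw joint, and calculate the spacing for a moderate gape, say 20 degrees. That is about 0.35 times the distance, measured across the outside of the padded bars. Scale from head measurements for missing species. If possible, try 15, 20 and 25 degrees on a few live birds of small, medium and large species before settling. The angle of peak force may itself shift with size, and one angle would then shortchange some species. If the peaks clearly differ, test each size class at its own best angle.

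Pad the bars with thin leather and add a stop to fix the bite point. Find out whether the sensor needs a bridge amplifier (strain gauges) or a charge amplifier (piezoelectric), and record at about 1,000 Hz. Calibrate by hanging weights exactly where the beak will press, at each spacing, and check daily. A range of 100 N should cover most finches, but hawfinches need several hundred.

Take bites first, while the bird is lively. One person holds it with the head free while the other runs the recording. Touching the sides of the bill usually prompts a bite. Run five short bouts about 45 seconds apart, then take mass, tarsus and beak depth, width and length, aiming to release by eight minutes. Stop if the bird pants, droops or closes its eyes.

Use the highest clean peak as each bird's value, rejecting twists and pulls. Score willingness at the time, and flag birds whose best two bites differ by over 10 to 15%. Regress log force on log mass and beak depth, allowing for species, then model husking time with force and mass together.

Film husking at the feeders with one seed type, aiming for ten seeds per bird. Add colour rings if permitted, since you need to match each film to a bite.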